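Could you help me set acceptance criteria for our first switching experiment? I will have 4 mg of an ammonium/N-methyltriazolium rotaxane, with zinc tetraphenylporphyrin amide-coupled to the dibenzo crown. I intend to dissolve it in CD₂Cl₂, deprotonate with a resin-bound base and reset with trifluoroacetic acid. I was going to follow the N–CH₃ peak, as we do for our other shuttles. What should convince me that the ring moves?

Change your expectation for that peak before you begin. Your porphyrin crown makes the N–CH₃ move downfield with base, by something like 0.6 ppm. Requiring the upfield movement of an ordinary shuttle would fail a functioning compound.

Take one spectrum at the start, another after filtering off the base, and a third after adding acid. In the second spectrum, look for these changes:

- The triazolium C–H should lie about 1.5 ppm downfield of its starting position.
- The CH₂ adjoining the triazolium should lie about 0.7 ppm downfield.
- The CH₂ groups bordering the ammonium should lie about 1.2 ppm upfield.

These protons respond chiefly to charge and to hydrogen bonds with the crown, so they keep their usual behaviour in your compound. Their interpretation has yet to be compared with an independent determination of where the ring sits.

If the three conflict, or acid does not approximately restore them, record reversible switching as unconfirmed. If they move together and come back, report a working shuttle and list the downfield methyl as expected.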